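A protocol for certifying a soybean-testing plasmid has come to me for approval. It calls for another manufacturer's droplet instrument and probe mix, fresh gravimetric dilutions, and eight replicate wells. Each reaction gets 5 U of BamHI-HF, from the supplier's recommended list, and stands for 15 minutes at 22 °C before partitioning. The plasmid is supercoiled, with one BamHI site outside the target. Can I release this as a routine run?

Every replicate shares one pretreatment, carried out in a borrowed buffer and accepted on recommendation alone. When a shared step underperforms, all the measurements shift together. Their agreement then looks reassuring while saying nothing about the bias.

Our shared step is opening the circle. Unopened molecules may amplify badly enough to be missed, so eight wells could agree on a value that is too low. Laboratories calibrating against it would then underestimate their own samples.

I know that BamHI-HF, like HindIII-HF, scarcely cuts at room temperature in QX200 EvaGreen Supermix, and needs 37 °C there. With no mechanism known, I can't carry that verdict over to our mix, but it is enough to make me ask for a gel before signing.

I'll request four lanes. Two will be controls, namely uncut plasmid and plasmid cut in restriction buffer. The others will each hold about 140 ng, treated with 5.5 U in 22 µL of our own mix for 15 minutes, at either 22 °C or 37 °C. If the cooler lane matches the linear control, the protocol stands. If only the warmer one does, I'll add that incubation and recheck the blanks. If neither does, we'll digest separately and dilute into the mix.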